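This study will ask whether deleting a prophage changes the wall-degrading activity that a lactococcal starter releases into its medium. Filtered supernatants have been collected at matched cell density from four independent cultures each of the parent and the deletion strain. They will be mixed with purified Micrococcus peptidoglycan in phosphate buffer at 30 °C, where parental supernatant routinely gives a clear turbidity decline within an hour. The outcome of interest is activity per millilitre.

The reaction contains no intact cells, so no membrane stands between enzyme and substrate. Whole-cell autolysis comparisons need detergent crossed with temperature, including plain buffer at 37 °C, because Triton can obscure membrane effects and cooler suspensions may hardly lyse. This cell-free reaction already proceeds at a measurable rate, and we will use the standard single condition.

Equal volumes of supernatant will be added to substrate from one batch, in triplicate wells. Sterile medium, matched for pH, will serve as the negative control. We will shake the plate and read OD600 every two minutes for an hour at 30 °C.

Activity will be the initial linear rate of OD loss, minus the control rate, divided by the supernatant volume in millilitres. A twofold dilution will check that rate is proportional to the amount added.

Wells will be averaged to give one value per culture. We will report the strain difference with a Welch 95% confidence interval and repeat with fresh cultures. Conclusions will be restricted to released activity against this substrate.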